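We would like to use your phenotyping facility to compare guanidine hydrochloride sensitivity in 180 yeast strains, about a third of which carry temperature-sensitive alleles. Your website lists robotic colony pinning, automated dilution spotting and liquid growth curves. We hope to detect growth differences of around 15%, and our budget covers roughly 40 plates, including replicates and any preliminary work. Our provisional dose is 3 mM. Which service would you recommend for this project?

We recommend liquid growth curves, which can usually resolve a 15% difference. Dilution spotting is too coarse. Your temperature-sensitive strains need cool incubation, so 3 mM may be too much: nearly harmless at 30°C, it can stop wild type forming colonies at about 22°C. The right dose in liquid needs testing.

Assuming 96-well plates, each complete set takes three, including controls and blanks:

1. Use four plates to pilot wild type and representative strains at 0, 0.5, 1, 2, 3 and 5 mM, at the screen's temperature and inoculum, checking variability. Choose a dose that separates strains while wild type grows reliably.
2. Use 24 plates for four independent replicates with and without drug, randomising positions.
3. Reserve 12 for repeats and confirmation.

Run everything at 25°C (23°C if your strains require it), confirming that the reader holds this, and compare each strain's ratio of treated to untreated growth rate with wild type's.

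Pinning at 1536 density is better if your strains clump or you need several doses or temperatures. Please send your strain list with permissive temperatures and, where known, prion status, because guanidine cures prions.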